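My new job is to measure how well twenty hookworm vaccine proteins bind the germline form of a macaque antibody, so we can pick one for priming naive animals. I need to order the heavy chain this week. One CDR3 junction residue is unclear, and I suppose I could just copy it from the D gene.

A quick ranking could favor proteins suited to a junction few macaques make. In human PG9-like loops, the commonest residue at one such position is neither D-encoded nor mature, so I should check here.

I need deep repertoires from several unexposed macaques. I'll search same-length CDR3s from the D motif onward, with that position as a wildcard, counting each clonotype once per animal. A consistent winner makes a usable construct, though better immunogens aren't a demonstrated benefit. I'll order that version and, since one construct can't represent every junction, retest hits on varied natural precursors.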